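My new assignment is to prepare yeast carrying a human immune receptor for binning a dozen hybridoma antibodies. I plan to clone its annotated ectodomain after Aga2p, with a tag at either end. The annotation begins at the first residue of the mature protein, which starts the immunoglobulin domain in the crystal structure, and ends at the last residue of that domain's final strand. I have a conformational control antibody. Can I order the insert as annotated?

I would hesitate if the insert carried extra material at its ends. In human CD19 placed after Aga2p, a retained signal peptide and a hydrophobic stretch beside the membrane depress both tags and leave hardly any conformational binding. For a receptor with comparable segments, I would build versions with and without each before judging its fold.

Here, however, the annotation starts after the signal peptide and stops exactly where the domain stops. There is no leader or dangling hydrophobic tail to remove. Any shortening would cut into the fold and could destroy epitopes that I need for binning.

I can proceed with one construct. I will measure both tags and control antibody binding in three independent inductions, and check that heated cells lose that binding. If the tags are good but binding is weak, I will examine the antibody and the domain's own stability. If both are good, I will start the competition assays. I am ordering the whole ectodomain as annotated.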